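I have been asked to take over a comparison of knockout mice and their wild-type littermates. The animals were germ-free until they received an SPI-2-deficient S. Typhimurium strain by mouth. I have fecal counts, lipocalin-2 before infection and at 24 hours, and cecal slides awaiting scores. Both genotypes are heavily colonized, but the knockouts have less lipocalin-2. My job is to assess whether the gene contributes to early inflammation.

High counts with weak inflammation from an SPI-2 mutant make me think about how the gut was prepared. In SPF mice, streptomycin can leave a community in which Salmonella grows well but causes little colitis on day one. Differences in that community can also imitate a genotype effect. In that setting I would consider repeating with ampicillin, provided the strain was resistant.

These animals were germ-free, though. They had no resident community for an antibiotic to reshape, and without one the difference between the two drugs disappears. I have no reason to add ampicillin or repeat the infection on those grounds.

I will analyze the experiment normally. I will check that baseline lipocalin-2 was low, compare log-transformed day-one values between genotypes, and account for cage and litter. I will also confirm that bacterial loads are comparable and have the slides scored blind. If the lipocalin-2 difference is convincing and the histology agrees, I will report that the gene contributes to early inflammation in this model.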